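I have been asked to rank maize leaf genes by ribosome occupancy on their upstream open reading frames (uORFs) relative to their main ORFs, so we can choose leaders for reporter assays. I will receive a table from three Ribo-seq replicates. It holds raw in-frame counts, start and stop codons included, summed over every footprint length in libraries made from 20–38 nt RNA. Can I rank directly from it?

The lower limit of 20 nt is the detail that matters. Maize ribosomes leave a class of 21–25 nt footprints, which disappears when people cut at 27–36 nt. Since those reads can be overrepresented near start codons, losing them probably pulls uORF ratios down, though maybe not far. Their abundance, typically low, is inconsistent from lab to lab. Before comparing our numbers with someone's narrow-cut data, I would check by recounting ours at 27–36 nt.

This ranking involves no such comparison. The gel kept both classes and the table counts both, so there is no missing fraction to correct for.

I will apply our normal minimum-count filter, then divide each uORF's reads per codon by its main ORF's reads per codon. I will do that separately for each replicate and inspect coverage on the leading candidates for mapping artifacts. The legend will give the 20–38 nt range.

I will use the table as supplied and send forward the leaders that rank highly in all three replicates.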